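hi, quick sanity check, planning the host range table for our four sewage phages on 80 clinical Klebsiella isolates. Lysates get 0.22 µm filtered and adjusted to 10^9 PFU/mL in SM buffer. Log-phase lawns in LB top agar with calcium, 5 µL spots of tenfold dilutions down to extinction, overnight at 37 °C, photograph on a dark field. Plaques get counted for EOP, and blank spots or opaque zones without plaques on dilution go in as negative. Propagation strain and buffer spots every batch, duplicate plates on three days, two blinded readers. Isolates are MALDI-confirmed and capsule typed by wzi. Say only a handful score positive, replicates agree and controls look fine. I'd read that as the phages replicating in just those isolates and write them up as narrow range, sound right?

Let's separate what happens in a spot from what ends up in the table. A concentrated lysate can clear a lawn through lysis from without or carried-over antibacterial proteins, and capsule depolymerase can thin it without any infection. Diluting to single plaques deals with those false positives. Inactive stocks would show up on the propagation strain, while MALDI and wzi typing help us judge whether the panel is meaningfully diverse.

The negatives are harder. To make a visible plaque, a phage must adsorb, produce progeny and spread quickly enough to clear a patch before the lawn stops growing. Slow adsorption, a small burst or poor diffusion through a mucoid lawn can defeat that while replication continues. If only some cells are susceptible, as can happen with variable capsule expression, the rest can overgrow the evidence. An opaque zone that disappears on dilution could therefore be enzyme activity, abortive infection or weak productive infection, and even a blank spot doesn't exclude the last.

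Do the controls separate these possibilities? The propagation strain only shows that each phage plaques on a favourable host, and an isolate that supports replication without plaques would score negative on all three days. We load about five million particles in the top spot, so sensitivity to rare plaque formers is good, but that doesn't help if infections never become visible. Capsule specificity makes a narrow range quite plausible, although agreement with wzi type would not prove that the negatives produce no progeny.

I would keep the assay and report a narrow plaquing range on this panel under these conditions. I am confident in that reading, but "replicating in just those isolates" risks understating the range by an unknown amount. If you need the replication claim, first test the opaque-zone pairs and a spread of blank pairs in broth at low multiplicity, titrating on the propagation strain for a rise above input and cell-free controls, and limit the claim to pairs tested.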